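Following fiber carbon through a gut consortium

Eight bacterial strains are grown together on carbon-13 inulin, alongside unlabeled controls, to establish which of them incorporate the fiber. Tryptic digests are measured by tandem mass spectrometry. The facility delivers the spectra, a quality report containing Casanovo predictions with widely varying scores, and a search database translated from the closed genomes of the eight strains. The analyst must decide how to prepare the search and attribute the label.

The first thing to establish is where the database entries came from. When they are de novo predictions, they include erroneous sequences fitted to the very spectra being searched. Such a sequence can share a real peptide's mass and outscore it, and rejecting the match later does not recover the peptide. Databases of that kind need strict filtering beforehand, beginning with a Casanovo score above 0.99.

Here every entry derives from a complete genome, and every member of the culture is represented. The predictions sit in a report and never compete for a spectrum. Their scores give no reason to remove anything, and restricting the database to confidently predicted peptides would simply discard valid candidates.

The conventional procedure therefore applies. Append common contaminants and decoys to all eight proteomes, search with tryptic specificity, and accept identifications at a 1% false discovery rate. Quantify incorporation with a tool such as MetaProSIP, using the controls for reference identifications. Attribute label through peptides unique to each strain, and confirm that replicate cultures agree.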